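Different things can make the same shape, so a census based on shape tends to include strangers.

Consider a gas detector mapping radioactive grains in a thick slice of resin. Real grains appear as spots, but so do air pockets and dust, probably through electrical discharge. Counting all the spots overstates the number of grains. Timing helps separate them, since long-lived sources stay constant while the artefacts rise or fade.

What carries over to other fields is the need for evidence beyond the spot itself.

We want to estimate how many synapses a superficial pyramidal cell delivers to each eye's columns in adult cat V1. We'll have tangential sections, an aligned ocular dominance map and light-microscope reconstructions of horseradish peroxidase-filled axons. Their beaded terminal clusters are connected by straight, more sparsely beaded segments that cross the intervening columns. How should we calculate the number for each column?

Beads are known here only by their contours, which leaves room for nonsynaptic ones to be counted.

- **Visible mark:** a detector spot matches an axonal bead.
- **Wanted object:** a radioactive grain matches a synaptic bouton.
- **Intruder:** an air pocket matches a bead containing mitochondria but no vesicles.
- **Error:** surplus grains match surplus synapses, chiefly in columns that the axon merely crosses.

Unlike the detector record, a reconstruction holds no second signal for screening individual beads. Short of electron microscopy, the correction must be statistical.

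For these cells, it is known that roughly half the beads on connecting segments form synapses, compared with almost all in clusters. Keep two tallies in every column and calculate:

synapses ≈ cluster beads + 0.55 × connecting beads

Sum the columns for each eye. The evidence for 0.55 is thin, so repeat with 0.4 and 0.7 before stating how strongly the cell favours either eye.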